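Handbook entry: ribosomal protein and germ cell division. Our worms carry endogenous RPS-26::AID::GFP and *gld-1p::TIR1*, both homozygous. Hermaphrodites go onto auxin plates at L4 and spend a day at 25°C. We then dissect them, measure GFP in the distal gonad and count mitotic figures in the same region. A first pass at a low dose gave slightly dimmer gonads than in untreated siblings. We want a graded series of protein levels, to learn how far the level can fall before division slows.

Auxin removes a tagged protein only where and when TIR1 is present. This matters when mothers are treated to lower ribosomal protein in their hatchlings. There, *gld-1p* can fail even at 1 mM, possibly because later synthesis replaces the loss, and you should switch to *sun-1p* before adjusting the dose. Here the measurement is made in the mother's distal gonad, where *gld-1p* is mainly active. Nothing has to carry over to offspring, so keep the strain and titrate as usual.

1. Prepare plates with 0, 50, 250 and 1,000 µM IAA and equal solvent, so that only auxin varies.
2. Transfer matched L4s for 24 hours, because germline proliferation changes with age.
3. Use the same strain for the untreated group, since the tag itself can affect the animal.
4. Measure background-subtracted GFP per area in a fixed distal region and divide by the untreated mean. This shows what each dose achieves.
5. Plot mitotic counts against measured GFP, adding intermediate doses where division begins to fall.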